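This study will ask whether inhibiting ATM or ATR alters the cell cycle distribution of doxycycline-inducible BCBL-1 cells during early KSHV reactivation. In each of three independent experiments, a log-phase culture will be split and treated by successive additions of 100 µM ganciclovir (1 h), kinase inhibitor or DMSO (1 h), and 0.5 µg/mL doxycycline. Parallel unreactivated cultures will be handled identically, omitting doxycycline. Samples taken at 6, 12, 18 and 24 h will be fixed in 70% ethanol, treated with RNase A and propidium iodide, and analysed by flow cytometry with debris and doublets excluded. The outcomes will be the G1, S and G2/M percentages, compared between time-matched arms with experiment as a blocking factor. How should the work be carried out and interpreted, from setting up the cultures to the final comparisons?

I'm measuring DNA per cell, so I first ask whose DNA the dye will see. Propidium iodide also stains viral DNA, and roughly 10,000 copies of a 165 kb genome would add a quarter of a diploid genome, enough to move a G1 cell into the S gate. Ganciclovir and the 24 h limit should hold amplification well below that, and a thousand copies would add only about 3%.

Next I follow the ganciclovir. Viral kinases activate it in lytic cells, so some could enter host DNA and slow S phase, which unreactivated controls would not fully reproduce. However, those kinases must first be expressed and are relatively inefficient activators, so I expect a limited effect early on. I'd check with a small set lacking ganciclovir at 12 and 18 h, including the inhibitor arms.

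Finally, dying cells can vanish into the supernatant or debris gate, making selective death resemble redistribution. Losing a fifth of a 40% S fraction would lower it to about 35%, so this matters mainly for small, late shifts. I'd record viable counts and sub-G1 events separately.

I would run the design as planned. I'd split a healthy culture at roughly 300,000 cells per mL into six arms, with DMSO, ATM inhibitor or ATR inhibitor, each with and without doxycycline. I'd match solvent, leave the drugs in, and confirm kinase inhibition and comparable induction. At each time I'd collect the whole suspension, fix dropwise in cold ethanol, pellet firmly, and stain equal cell numbers. I'd acquire about 20,000 singlets slowly on a linear scale and fit one model throughout. Then I'd compare each inhibitor with time-matched DMSO, blocking by experiment, and test whether that difference changes with doxycycline. Such an interaction indicates a reactivation-dependent effect under ganciclovir, although a larger S fraction alone cannot distinguish increased entry from slower passage.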